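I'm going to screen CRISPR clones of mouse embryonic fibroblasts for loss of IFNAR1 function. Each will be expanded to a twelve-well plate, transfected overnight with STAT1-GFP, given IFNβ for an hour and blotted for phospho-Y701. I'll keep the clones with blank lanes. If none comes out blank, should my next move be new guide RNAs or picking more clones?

Your screen assumes that an added reporter can be switched on only through the route you are trying to cut. When a protein is made far above its normal level, that exclusivity may fail. Its modification then shows that some enzyme reached it, without showing which pathway was responsible.

Here the reporter is STAT1-GFP and the route is IFNAR1. A true knockout could give a band, so you might discard good clones and replace guides that worked.

Transiently overexpressed STAT1 can be phosphorylated on Y701 in mouse fibroblasts that lack IFNAR1, which means that type I interferon provoked by the plasmid can't be the whole explanation. Support for this is limited, and the tagged protein can behave properly in human U3A cells. Nobody knows why results differ, so you can't count on either blank or positive knockout lanes.

Keep your clones and rescreen them untransfected, with and without an hour of IFNβ, beside the parental line and a verified receptor knockout. Divide endogenous phospho-Y701 by total STAT1, then divide treated by untreated. Parental cells should score well above one. Sequence the clones that, like the verified knockout, show no induction.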